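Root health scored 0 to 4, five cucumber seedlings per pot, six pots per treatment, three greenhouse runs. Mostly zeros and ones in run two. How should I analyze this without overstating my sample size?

Treat the pot as your experimental unit, which gives you 18 per treatment across three runs, with the 90 seedlings as subsamples. That assumes treatments were assigned to individual pots rather than whole trays.

I'd fit a cumulative link mixed model, which respects the ordered scores and the clustering. With R's ordinal package, that is clmm(score ~ treatment + run + (1 | pot)), with score as an ordered factor and a unique ID for every pot. Keep run as a fixed factor, since three runs are too few to estimate a variance well. Then add the treatment by run interaction to check consistency.

Keep run two unless its controls failed a criterion you set beforehand. Scores bunched at one end leave little room to separate treatments, so a small difference there needn't contradict the others. Show the results with and without it, and merge rare adjacent scores if the model struggles.

For something simpler, average each pot's five scores and run a permutation test, shuffling treatments within runs. Either way, plot the pot values by run and report effect sizes with confidence intervals, stating "six pots per treatment in each of three runs, five seedlings per pot."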